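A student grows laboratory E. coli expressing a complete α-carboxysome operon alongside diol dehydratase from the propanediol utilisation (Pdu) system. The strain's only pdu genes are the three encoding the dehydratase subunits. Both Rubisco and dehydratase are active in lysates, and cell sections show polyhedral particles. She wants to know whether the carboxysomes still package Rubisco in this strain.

1. What is the usual approach, and when does it fail?

One carboxysome purification is usual. When cells also build Pdu compartments, it can miss that population, so the culture must be split between both standard protocols and each product assayed for both enzymes.

2. Could that happen here?

It could not. Without Pdu shell genes, these cells build no Pdu compartments to lose.

3. How should she proceed?

She should purify carboxysomes on the ordinary sucrose gradient, confirm that Rubisco activity accompanies the shell proteins, and check particle integrity by electron microscopy.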